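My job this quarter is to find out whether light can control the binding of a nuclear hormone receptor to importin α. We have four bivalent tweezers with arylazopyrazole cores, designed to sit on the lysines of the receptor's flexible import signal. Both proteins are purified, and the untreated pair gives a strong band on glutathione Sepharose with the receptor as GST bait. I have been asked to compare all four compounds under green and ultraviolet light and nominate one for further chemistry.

Eight more pull-down conditions would be easy, but the resin would be a third binding partner in every tube. This class of tweezer can attach to it, possibly losing free compound or dragging importin along, and I could nominate a mediocre blocker just for staying dissolved. I will use fluorescence anisotropy for the decision.

First I need the import signal synthesised with a Cy5 label. At 50 nM in PBS, titrated with importin to a plateau, it provides my reference KD.

Next I will irradiate each compound at 520 nm for E or 365 nm for Z and incubate it with fresh peptide. All get the same soluble concentration, initially 20 µM. Importin comes last, since an established tight complex may not yield to tweezers. At true equilibrium the order would be irrelevant, so I must use one schedule and reread samples for drift. The importin stock gets peptide and compound too, keeping their levels steady.

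For each titration I will fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F). In this expression, r0 is anisotropy without importin, rmax is the plateau, F and x are total peptide and importin, and S = F + x + KD.

My score is the apparent KD over the reference KD, and the highest reproducible score gets the nomination. A strong blocker might shift it tenfold or more and push the plateau out of reach. In that case a good R² will not reassure me. I will extend the titration or report a tie.

Alongside this I will log total fluorescence, test free dye and look for aggregates, because dimming is not evidence of competition.

Equal E and Z scores would not rule out switching with the intact receptor. I can test that by pull-down, but only for compounds that leave bait-free beads uncoloured and add no importin background.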